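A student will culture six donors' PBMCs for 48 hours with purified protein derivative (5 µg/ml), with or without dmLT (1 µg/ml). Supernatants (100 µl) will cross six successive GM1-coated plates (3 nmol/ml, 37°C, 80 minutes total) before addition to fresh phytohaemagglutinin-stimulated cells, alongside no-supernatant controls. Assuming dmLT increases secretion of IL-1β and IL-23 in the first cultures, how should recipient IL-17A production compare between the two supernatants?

Your first cultures will yield IL-1β, IL-23, leftover antigen, some IL-17A and whatever dmLT the cells have not taken up. On the plates, GM1 captures dmLT through its B subunits, while the cytokines have no comparable affinity and should mostly pass through. Some will be lost to plastic and transfers, but both supernatants suffer that loss, and 80 minutes at 37°C in culture medium should destroy little.

Could enough dmLT survive to stimulate the recipients directly? Each sample holds at most 100 ng, about 1.2 pmol. A 100 µl coating offers roughly 300 pmol of GM1 per well, so even partial adsorption provides ample sites. As a rough illustration, removing 70% per plate leaves under 1 ng/ml after six plates, before dilution. A substantial direct effect is unlikely, and dmLT-spiked medium passed through the same plates would verify that.

IL-17A from the first culture also travels through to the final assay. To explain the result, its excess after dilution would have to rival the recipients' increase. A 48-hour antigen response from rare specific cells should be small beside a polyclonal phytohaemagglutinin response, and you can measure the transferred amount and subtract it.

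You should expect more IL-17A from recipients given the dmLT-plus-antigen supernatant than from those given the antigen-only supernatant, because IL-1β and IL-23 promote IL-17A secretion by activated memory Th17 cells. The size will vary by donor. This would support an effect through soluble factors, and neutralizing the two cytokines would establish their contribution.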